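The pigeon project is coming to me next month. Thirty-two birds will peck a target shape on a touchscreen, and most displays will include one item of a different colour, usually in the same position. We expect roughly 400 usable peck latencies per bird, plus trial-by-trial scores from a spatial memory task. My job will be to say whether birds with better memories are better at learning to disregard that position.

Everything depends on whether the search score can tell one bird from another. In people doing colour-singleton search online, suppression is clear for the group yet unreliable for individuals, and about two thirds of its split-half reliability disappears when outliers go. The precautions are cheap, so I'll take them with pigeons. Going straight to a scatterplot could give me a meaningless null or a slope that belongs to two birds.

First, I'll make sure displays without the coloured item stay in the schedule. Suppression, S, is rare-position minus frequent-position latency. Capture, C, is rare-position minus no-distractor latency. Memory is Y. Mean S will tell me whether the flock learned.

Next, I'll split each bird's trials at random within conditions, score both halves and correlate them across birds. I'll repeat that 5,000 times and correct the average with 2r/(1+r), for all three measures. The minimum covariance determinant, applied to odd-trial and even-trial scores, will flag unusual birds. An extreme bird may really be extreme, so I'll report reliability both with and without them.

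Then I need the ceiling on the expected correlation, √(reliability of S × reliability of Y). With 32 birds, I only have good power for a correlation near .5, so that is my comparison.

Capture needs thought too. An easily distracted bird might have more to suppress. Both scores also contain the rare-position mean, so its noise necessarily pushes them together, and in the human task they correlate around .6. I can remove the shared noise by giving half the rare-position trials to S and the rest to C, then calculate:

r(SY given C) = (rSY − rSC × rCY) / √[(1 − rSC²)(1 − rCY²)].

Noisy C makes that an incomplete adjustment, so I won't treat a surviving association as proof about learning.

If the ceiling falls below what we can detect, I'll postpone the correlation, try extra trials and re-estimate reliability to see whether they help. If reliability is adequate, I'll report raw and partial correlations together, however weakly the halved scores correlate.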